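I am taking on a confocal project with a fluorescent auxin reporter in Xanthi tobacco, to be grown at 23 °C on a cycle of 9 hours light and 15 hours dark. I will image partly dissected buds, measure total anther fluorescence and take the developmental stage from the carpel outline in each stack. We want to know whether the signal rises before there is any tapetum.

Ordinarily I would call an open pistil stage −6 and infer that the tapetum is absent, but these growing conditions break that inference. Xanthi's anthers reach −5, with an inner tapetum, while the carpel tips remain apart. Bright anthers in an open bud would not show that the signal came first.

Each bud must go into fixative after imaging, so I can section it and log both tapetal layers individually alongside carpel fusion. I'll count a rise as preceding the tapetum only where that bud's sections show neither layer.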